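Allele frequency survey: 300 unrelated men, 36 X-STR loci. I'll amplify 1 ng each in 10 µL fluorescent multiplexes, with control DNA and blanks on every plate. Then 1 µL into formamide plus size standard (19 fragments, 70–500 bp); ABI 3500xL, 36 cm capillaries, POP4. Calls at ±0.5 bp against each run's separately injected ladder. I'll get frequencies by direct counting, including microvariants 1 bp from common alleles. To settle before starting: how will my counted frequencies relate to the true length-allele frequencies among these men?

What we actually measure is the migration time of a labelled fragment. Each man has one X, so we normally get one main peak per locus and 300 chromosomes to count.

Could migration differences turn a common allele into its 1 bp neighbour? We would need an error above 0.5 bp relative to the ladder. But the size standard travels in every capillary, correcting most capillary and injection differences, and each run's ladder corrects sequence and dye effects. Residual scatter is roughly 0.1 bp, so the window is several standard deviations wide. A poor injection would usually show bad sizing or off-ladder peaks across several loci, prompting a rerun.

Now suppose there were no microvariants. Could we still see them? Incomplete adenylation makes a peak 1 base short, but at 1 ng with a proper final extension we expect at most a shoulder beside the main peak. Stutter is smaller and generally a whole repeat away. Neither should displace a man's single dominant allele.

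So our counted frequencies should match the true length-allele frequencies among these men essentially exactly, including the microvariants, apart from an occasional failed call needing repetition. Sampling uncertainty enters only when we extend those frequencies to the wider population.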